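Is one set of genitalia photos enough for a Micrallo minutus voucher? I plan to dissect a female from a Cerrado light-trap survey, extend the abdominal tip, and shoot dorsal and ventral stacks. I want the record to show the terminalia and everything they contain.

Take a set before extending as well. This species has two pouches flanking the papillae anales, and a pouch full of loose setae sheds most of them during extension, so later pictures understate its contents.

Shoot both sides retracted, repeat after handling in fluid, then extend slowly and shoot matching views, counting escaped setae at each stage. Keep each side's setae in its own labeled vial for comparison with male and female setae. If any escape, use the pictures preceding the loss for contents and the extended ones for anatomy.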